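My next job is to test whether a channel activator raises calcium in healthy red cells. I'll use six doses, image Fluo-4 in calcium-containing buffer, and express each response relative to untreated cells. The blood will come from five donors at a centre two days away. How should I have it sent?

Those two days are effectively an incubation, and samples don't stop changing because nobody is watching. Even refrigerated eggs lose residues of the drug metronidazole over weeks, though nobody knows how. My vulnerable quantity is the untreated baseline. Warm heparin or EDTA can push it up, probably because starved cells export calcium poorly. Dividing by that could make a good activator look feeble.

I'll ask for full citrate-phosphate-dextrose-adenine (CPDA) tubes, chilled immediately and shipped at 4°C without freezing. Cells that stay fed and intact seem a better bet than cells kept pumping in normal plasma calcium. Other labs' outcomes vary, and a stable baseline needn't mean a stable response, so I'll first compare both in local blood, fresh and after 48 hours of mock shipping.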